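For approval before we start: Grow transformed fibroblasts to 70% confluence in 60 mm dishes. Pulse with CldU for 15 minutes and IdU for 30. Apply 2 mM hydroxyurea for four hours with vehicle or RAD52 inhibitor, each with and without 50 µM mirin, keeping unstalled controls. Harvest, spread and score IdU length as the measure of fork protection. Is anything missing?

Comments: This scoring treats anything still visible as whole. When two components carry the same mark, though, either can vanish while the picture stays the same.

At RAD52-inhibited forks, resection seems to spare one of the two labelled nascent strands. Your tracts could thus keep their length, and degraded forks would pass as protected.

The missing step is S1 nuclease, which uncovers degradation as well as gaps by digesting single-stranded DNA. Double the dishes and replace the harvest as follows.

1. Permeabilise attached cells in buffer with 0.5% Triton X-100 for 5–10 minutes.
2. Rinse with PBS, then S1 buffer at pH 4.6.
3. Incubate with 20 U/mL S1 or buffer alone for 30 minutes at 37°C.
4. Wash, scrape, pellet and spread.
5. Against matching vehicle controls, look for shortening that needs S1 and is prevented by mirin.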